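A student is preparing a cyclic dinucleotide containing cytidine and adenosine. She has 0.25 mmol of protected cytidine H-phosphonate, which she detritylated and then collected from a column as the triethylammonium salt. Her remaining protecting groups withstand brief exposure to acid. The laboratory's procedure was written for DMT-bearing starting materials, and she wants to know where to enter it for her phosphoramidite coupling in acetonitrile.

Question 1. Can she skip ahead and simply supply an activator?

By default she should start at the beginning. Besides removing DMT, dichloroacetic acid followed by pyridine can turn a poorly soluble salt into material that dissolves in acetonitrile. Neither extra pyridinium trifluoroacetate nor ethylthiotetrazole corrects poor solubility.

Question 2. What should she do at her scale?

She dissolves the salt in 3 mL dichloromethane and adds 45 microliters of water and 3 mL of 6% dichloroacetic acid in dichloromethane. Ten minutes later, she adds 4.5 mmol pyridine, evaporates, and dries by three co-evaporations with anhydrous acetonitrile. She omits any workup to retain pyridinium dichloroacetate, the likely activator. She dissolves the residue in about 0.6 mL dry acetonitrile, adds 0.325 mmol amidite in 1.9 mL more, and stirs for 10 minutes with nothing else added.

Question 3. How will she know that it suits her compound?

The benefit is documented for just one substrate, so she must check. The residue should dissolve before the amidite goes in. Before oxidation, phosphorus NMR should show phosphite triester near 140 ppm and retained H-phosphonate near 0–6 ppm.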